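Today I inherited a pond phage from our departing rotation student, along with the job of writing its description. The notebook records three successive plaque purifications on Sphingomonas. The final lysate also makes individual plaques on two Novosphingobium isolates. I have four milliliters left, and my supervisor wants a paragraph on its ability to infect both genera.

What I know so far concerns the tube. Two unrelated phages, one for each genus, could have survived those purifications together and produced exactly these plates. I need reads from this very lysate, assembled de novo, with every well-covered contig accounted for. I also need electron micrographs, plotting individual capsid and full tail measurements before averaging anything. If there are two genomes and two well-separated tail lengths, I can tentatively match them by comparing the tail ratio with the tape measure gene length ratio. Meanwhile, my draft will say that the lysate plaques on both genera, with purity unconfirmed.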